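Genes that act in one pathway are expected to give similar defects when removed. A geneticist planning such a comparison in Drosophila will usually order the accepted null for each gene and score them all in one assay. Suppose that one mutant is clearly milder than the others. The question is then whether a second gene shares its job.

That inference requires the mild mutant to lack the gene's function completely, which reputation and staining cannot guarantee. The classic draper null, drpr^Δ5, shows no immunostaining, yet adult heads give Western bands matching Drpr-II and Drpr-III. The CRISPR frameshift drpr^CR1 is equally blank and has more Drpr-III than wild type. Transcript totals are no substitute, since drpr mRNA rises in CR1 heads while the full-length protein disappears.

It has not been established that leftover isoforms soften these phenotypes, and other genes and stages must be examined individually. Unless the allele is already verified in the relevant tissue and stage, begin by blotting that material beside wild type. Include a confirmed protein null where possible, and remember that a C-terminal antibody cannot reveal an N-terminal fragment.

Next, score wild type, the homozygote, and the allele over a deficiency covering the gene. An unchanged defect does not exclude residual activity, but a worse one suggests it. When the defect worsens, delete the coding region or a shared exon, verify protein loss, and score this null before seeking a partner.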